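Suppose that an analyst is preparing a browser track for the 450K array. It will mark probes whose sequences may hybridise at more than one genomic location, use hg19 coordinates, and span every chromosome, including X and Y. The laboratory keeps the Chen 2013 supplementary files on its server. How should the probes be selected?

The job invites reuse of a published catalogue across all parts of a genome. That goes wrong if the catalogue leaves some parts out, because an empty stretch then looks free of trouble. Chen's polymorphic list behaves this way, probably because of its variant reference. It marks no X probes, whereas recent annotations mark about 150–180 at allele frequencies above 1%. Variant lists therefore need counting by chromosome.

This track, however, concerns hybridisation at multiple locations. That information comes from the separate cross-reactive list, which is known to cover both sex chromosomes, so the omission in its companion has no bearing here.

The customary method is correct. The analyst should take the Chen cross-reactive identifiers, retrieve their hg19 positions from the manifest, and export the track with its source named.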